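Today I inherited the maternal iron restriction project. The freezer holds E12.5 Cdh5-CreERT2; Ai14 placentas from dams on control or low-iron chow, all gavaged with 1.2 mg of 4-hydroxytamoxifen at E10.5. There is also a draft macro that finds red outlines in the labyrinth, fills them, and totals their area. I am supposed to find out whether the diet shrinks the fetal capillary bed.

I first need to know what those outlines enclose. This pulse labels most fetal endothelium and about 70% of hematopoietic progenitors, but it also labels sinusoidal trophoblast giant cells and syncytiotrophoblast layer I. Those two face maternal blood, so the macro would fill maternal spaces as capillaries. A change in sinusoid size could then masquerade as a fetal vascular effect.

I'll stain for tdTomato, MCT1, and MCT4 and book the confocal. I expect a reporter-negative MCT4 band, which is layer II, with red endothelium on its fetal side. On its maternal side I should find red MCT1-positive layer I and large-nucleated giant cells. Checking MCT4 alone would falsely reassure me.

On neighboring sections I'll stain Endomucin and point the macro at that channel. My endpoint becomes Endomucin-outlined vessel area divided by labyrinth area. Labeling efficiency gets its own column, calculated as red Endomucin-positive cells over all Endomucin-positive cells.

This pattern rests on limited evidence, and the size of the overestimate is unknown. I can't apply a correction factor, so I'll inspect the layers in both diet groups.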